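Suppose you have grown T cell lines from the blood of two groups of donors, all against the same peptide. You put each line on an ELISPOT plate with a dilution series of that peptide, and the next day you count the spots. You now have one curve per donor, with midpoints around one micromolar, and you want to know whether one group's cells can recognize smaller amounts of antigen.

You might compare midpoints, but each line mixes many clones, and the majority sets its midpoint. A few very sensitive clones barely move it. Instead, they keep making spots at low doses, forming a tail. So dilute down to about ten picomolar, and compare the lowest concentration at which each line still gives twice background. Bigger responses also stay detectable longer, so check that backgrounds match and that the tail survives dividing each curve by its maximum. The evidence for this readout is thin, so repeat some titrations before believing a difference.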